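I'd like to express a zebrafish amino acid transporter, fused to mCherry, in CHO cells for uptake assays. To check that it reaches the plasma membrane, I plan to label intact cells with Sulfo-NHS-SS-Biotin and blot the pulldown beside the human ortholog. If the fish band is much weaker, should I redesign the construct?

Before redesigning anything, image and biotinylate the fish construct beside a version that stays inside the cell. Coexpress EGFP-CAAX and use the Manders coefficient to quantify how much of this membrane marker overlaps each protein in confocal sections.

The human lane cannot tell you how well the fish protein accepts the label. In PIEZO1-knockout HEK293T cells, Fyn-tagged mouse TMC1 reaches the surface but labels weakly, while its human counterpart labels well. Whether your transporter does anything similar in CHO cells has to be tested.

Also look for free extracellular lysines in its predicted structure, and try labeling a known surface-localized version of the fish protein if one exists. Confirm the imaging by blotting isolated plasma membranes, looking for enrichment over the control, which may give a band too.

If labeling clearly distinguishes the pair, stay with it. If neither labeling nor imaging does, suspect delivery and consider redesigning. If imaging alone does, keep the construct while you fractionate, and stain an extracellular epitope on intact cells if you need proof of insertion.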